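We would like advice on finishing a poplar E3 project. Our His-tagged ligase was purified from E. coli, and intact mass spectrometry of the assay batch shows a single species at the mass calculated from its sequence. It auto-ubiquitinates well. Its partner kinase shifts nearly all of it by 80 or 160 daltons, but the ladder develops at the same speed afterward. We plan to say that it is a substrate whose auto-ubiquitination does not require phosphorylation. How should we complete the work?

Go ahead with the comparison you have been using. Such a conclusion can fail when bacterial kinases phosphorylate a recombinant ligase during expression, because the supposed negative control may then be activated already. Your batch, however, is a single species at its calculated mass. It is unmodified, so stripping it with phosphatase would add handling without improving the baseline.

Incubate that batch with active kinase or a kinase-dead version under identical conditions, and confirm that only the active kinase produces the mass shifts. Each 80-dalton step corresponds to one phosphate. Next, repeat the auto-ubiquitination time course with equal amounts of ligase, including early points before the ladder saturates. Check that the kinase is not itself ubiquitinated, since that would add to an anti-ubiquitin signal.

If the rates still match, report that the kinase phosphorylates the ligase in vitro and that the modification is dispensable for auto-ubiquitination under these conditions. Map the sites by tandem mass spectrometry if you want to pursue them. Whether they regulate the ligase in poplar needs separate experiments.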